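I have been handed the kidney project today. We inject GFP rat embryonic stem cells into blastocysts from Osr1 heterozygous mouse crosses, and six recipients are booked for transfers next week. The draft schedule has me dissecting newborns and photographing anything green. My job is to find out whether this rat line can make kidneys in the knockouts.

Would a rescued animal ever reach birth? Rescue seems to need roughly 30–40% rat cells in the tail, and such embryos reportedly do not survive beyond E14.5. Newborns could therefore all look like failures. I will dissect at E13.5, eleven days after transfer into E2.5 recipients, genotype each host, and plot kidney number against tail GFP percentage from flow cytometry. That threshold rests on few embryos, so my plot must check it. If no null gets that high, missing kidneys settle nothing. For later differentiation, I will culture some kidneys for five to seven days.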